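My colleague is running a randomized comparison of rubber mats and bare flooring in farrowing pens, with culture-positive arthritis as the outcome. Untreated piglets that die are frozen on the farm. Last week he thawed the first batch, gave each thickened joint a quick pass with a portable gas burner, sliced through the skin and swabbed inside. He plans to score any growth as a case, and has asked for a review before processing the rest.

The weak point is trusting the burner to sterilize the skin. Whether it comes from a portable torch or a bench burner, a short burst of heat can leave bacteria alive beneath hair and in wrinkles, and thawing may have increased their numbers. If one floor leaves legs dirtier, he could mistake that for a difference in arthritis.

**Above all, he should disinfect with 70% alcohol before he flames.** The remaining work should run as follows.

He should defrost the piglets in a cold room and sample the limbs while the body cavities are still shut. On each animal he should identify the two most severely affected joints and an outwardly sound opposite one, where there is one. The sound joint goes first and serves as the control.

At every site, he should remove debris, apply the alcohol and let it dry off. The container and used wipes must be moved well away before he flames for 2–4 seconds. He should then cut with a new sterile blade and swab the synovial surface without contacting the skin edges. Swabs should leave in Amies medium that day, and each joint should be opened wide and its lesions scored.

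His case definition must also change, because even healthy-looking joints from such carcasses commonly yield something. A convincing case has lesions and at least moderate pure growth of a known pathogen, with histology for borderline findings. He should compare each organism against the controls within each flooring group, remembering that some controls may harbor infection. Last week's batch should be reported separately.

The gain from alcohol is only thinly documented, and contamination will not vanish. He should follow the proportion of sampled joints giving mixed growth, split by joint type and by affected or control status. If it remains high, aspiration immediately after euthanasia is worth considering.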